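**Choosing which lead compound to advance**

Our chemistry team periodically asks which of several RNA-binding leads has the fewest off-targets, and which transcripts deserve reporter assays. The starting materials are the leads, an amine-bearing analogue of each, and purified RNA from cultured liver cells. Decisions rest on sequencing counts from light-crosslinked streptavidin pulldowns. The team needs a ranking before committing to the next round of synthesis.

1. **Build diazirine probes with a terminal alkyne and no affinity tag.** Desthiobiotin or its linker can make stray RNA contacts that irradiation locks in. Real binders then disappear into background, so a promiscuous lead could look clean.
2. **Prepare the same scaffold without a ligand.** This measures capture that owes nothing to the lead.
3. **Crosslink first, then click on desthiobiotin azide.** Irradiate for 15 minutes at 365 nm and precipitate before clicking. Losing around half the sample matters less than losing selectivity.
4. **Titrate from 10 to 100 µM.** Choose by the ratio of intended target to two unrelated transcripts, since background climbs with dose. Do not qualify a probe on competition alone, because a nonselective one can pass.
5. **Sequence three replicates against the scaffold control.** Deplete rRNA to improve messenger coverage. Effects may be small, so shortlist at log₂ fold change above 0.5 and adjusted p below 0.05.
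6. **Rank using validated hits.** Free lead should displace each hit while sparing unrelated RNAs. Support for this workflow comes from a single bacterial riboswitch system, so confirm that each intended target emerges before trusting the ranking.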